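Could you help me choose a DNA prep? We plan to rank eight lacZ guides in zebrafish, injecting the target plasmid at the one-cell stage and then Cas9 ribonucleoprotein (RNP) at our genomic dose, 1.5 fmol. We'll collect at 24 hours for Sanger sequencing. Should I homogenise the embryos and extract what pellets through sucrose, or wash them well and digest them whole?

Your preps differ in whether they pool material from two compartments. When only one part of a pool responds, the rest drags the measurement away from that response. Mice in choice tasks offer an example: they tend to switch sides after errors while attentive, but including their inattentive spells can hide or even reverse that tendency.

In your embryos, the responsive part is the nuclear plasmid. Cytoplasmic copies probably remain unedited, and washing can't reach them. They won't reverse anything, but they can push active guides below detection, leaving you nothing to rank.

Take the sucrose route, which isolates nuclei. Homogenise 20 dechorionated, washed embryos on ice, spin at 10,000 × g for 8 minutes, and resuspend the pellet in 200 µL of buffer. Underlay with 200 µL of 1 M sucrose, spin at 5,000 × g for 8 minutes, and repeat before extracting. Give every guide about 3 fmol of RNP, since plasmid targets need roughly double your genomic dose.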